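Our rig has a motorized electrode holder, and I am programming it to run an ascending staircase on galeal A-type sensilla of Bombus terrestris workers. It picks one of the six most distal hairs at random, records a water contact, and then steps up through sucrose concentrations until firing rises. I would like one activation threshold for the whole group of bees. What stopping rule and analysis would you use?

The usual rule is to stop when a hair exceeds its own water count, but that assumes its background stays constant up the staircase. Hairs 4–6 from the tip fire more to water than hairs 1–3, and even sugars that excite nothing shut this firing down above about 10 mM. If sucrose does too, a hair can gain sugar spikes while losing water spikes, so your staircase runs past the true threshold. An additive position term cannot follow that changing background, and sorting cannot separate the water spikes from the main sugar neuron's.

The change that matters most is therefore to the hair selection.

1. Replace the random choice with hairs 1, 2 and 3 in every bee. Omit any completed runs on hairs 4–6.
2. Verify that choice before looking at sucrose data, since the pattern has had little replication. Touch all six positions with water in pilot bees, and run lactose dilutions to track the remaining background.
3. Program demineralized water followed by the full sucrose series, with pauses of at least three minutes. Drop the stopping rule, or only the less sensitive hairs will contribute to the upper steps.
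4. Set the counting window to 0.1–1.1 seconds after the contact artifact.
5. Classify spikes by timing, as shape is unreliable. Keep isolated spikes and bursts with 5–10 ms intervals. Where two spikes fall less than 2.5 ms apart, remove the extra one, which belongs to another neuron.
6. Export each hair's counts separately and fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`. Make concentration a factor and choose the error distribution from residual checks.
7. Compare each step with water, correct for multiplicity, and report the lowest that is significantly higher together with the one beneath it.

This brackets the threshold of those hairs, which may differ from the bee's behavioral limit.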